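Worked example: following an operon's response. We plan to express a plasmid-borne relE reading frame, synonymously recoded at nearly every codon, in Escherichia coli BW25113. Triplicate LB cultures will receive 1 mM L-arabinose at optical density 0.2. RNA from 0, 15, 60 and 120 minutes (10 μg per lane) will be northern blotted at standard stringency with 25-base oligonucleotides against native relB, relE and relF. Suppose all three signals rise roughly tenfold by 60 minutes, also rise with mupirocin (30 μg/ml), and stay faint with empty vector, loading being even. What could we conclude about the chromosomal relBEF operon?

First we must decide where the signals come from, since the induced plasmid will make abundant relE RNA of its own. Could the probes be detecting it? Recoding nearly every codon puts roughly seven or eight mismatches across a 25-base target, leaving only short matching runs, far too little for stable hybridisation at standard stringency. The recoded frame also contains no relB or relF target, yet both of those signals rise just as much. The probes are therefore reporting chromosomal RNA.

Even loading and the faint empty-vector signals rule out differences in RNA input, arabinose itself and continued growth as explanations. Mupirocin, which blocks isoleucyl-tRNA charging, shows that the operon also responds when translation is inhibited another way. This fits its autoregulation: when RelE is in excess over the unstable antitoxin RelB, repression of the promoter is relieved.

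We could conclude that ectopic RelE induces the chromosomal relBEF operon, raising RNA from all three genes roughly tenfold within an hour, as expected from loss of autorepression.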